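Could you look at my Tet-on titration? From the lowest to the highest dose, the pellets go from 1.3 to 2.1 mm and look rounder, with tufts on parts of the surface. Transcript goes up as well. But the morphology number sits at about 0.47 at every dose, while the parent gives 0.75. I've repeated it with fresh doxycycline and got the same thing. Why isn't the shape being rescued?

The shape probably is being partly rescued, but the score hides it. Morphology number ignores absolute size, rises with roundness and falls as tufts lower solidity, so your two changes can cancel. The tufts may themselves be normal hyphae returning in patches.

1. Plot aspect ratio and solidity separately against dose, alongside the parent. Similar proportional falls confirm the cancellation.

2. Check the outlines, and examine the tufts under the microscope to tell healthy hyphae from damage. Then remove them with a morphological opening, using identical settings throughout. Cores that approach the parent's score mean the remaining difference is at the surface.

3. Rank doses by closeness to the parent in diameter, aspect ratio and percentage of fungal area in pellets. Report solidity separately.

4. If gaps remain, compare transcript with the parent's, since too little or too much expression could leave rescue incomplete, and adjust the dose accordingly. Include the parent at matching doses to see whether doxycycline itself causes tufts.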